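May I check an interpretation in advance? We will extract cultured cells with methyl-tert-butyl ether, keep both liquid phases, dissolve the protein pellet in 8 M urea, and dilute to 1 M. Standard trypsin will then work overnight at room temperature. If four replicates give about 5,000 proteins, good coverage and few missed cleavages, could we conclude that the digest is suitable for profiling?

Solvent-precipitated protein does raise the question of whether an enzyme can get at it. Lysozyme, for example, probably leaves sheltered bacterial wall uncut when applied to intact cells. Protein aggregated on silica by butanol/acetonitrile may resist trypsin similarly: overnight digestion there looks well cleaved but finds fewer proteins than a rapid digest at 60 °C.

Such shielding needs the protein to remain packed together. Yours will be dissolved in urea before the enzyme arrives, and overnight digestion works well under those conditions. Your identifications and coverage would also be direct evidence of depth. You could accept that result at face value, keep the overnight digest in 1 M urea, and proceed to profiling.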